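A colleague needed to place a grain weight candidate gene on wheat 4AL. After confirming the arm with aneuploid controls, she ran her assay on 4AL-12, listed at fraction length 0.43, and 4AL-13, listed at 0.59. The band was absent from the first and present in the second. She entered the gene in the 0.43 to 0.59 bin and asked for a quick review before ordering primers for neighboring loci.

Hold the order, because a subtelomeric gene could give the same result. Line 4AL-13 can carry a distal segment undetected by banding, and absence from the larger deletion fits either location.

Run the whole 4AL series, especially the line broken just beyond 0.59. Keep this bin only if the less deleted lines are all positive. If they lose the band, retest and locate the gene without 4AL-13. Use additional markers to establish what each stock retains and how the breaks are ordered, since published fraction lengths guarantee neither.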